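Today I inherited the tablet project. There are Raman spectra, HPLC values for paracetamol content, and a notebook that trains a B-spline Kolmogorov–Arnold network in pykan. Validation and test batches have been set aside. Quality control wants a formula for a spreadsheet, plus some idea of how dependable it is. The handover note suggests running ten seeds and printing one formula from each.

What would those ten formulas tell me? They would mix differences between networks with differences arising in conversion. Even when a network reproduces, its extracted formula can swing from good to useless, so I need replicates inside seeds.

I'll take the worst seed, my favourite and one more, and run each about six times, in both shared and fresh processes, checking that the networks match. Every formula goes straight to disk, since rerunning might not recover it. Each conversion gets a full calibration forward pass just beforehand and about 200 steps of joint, unpenalised refitting afterwards.

I also need to know whether each formula copies its network. On validation batches I'll calculate fidelity, 1 − Σ(formula − network)²/Σ(network − mean network prediction)², alongside both accuracies and the term count. Below about 0.5 I'll log a failure, though that line is tentative and passing doesn't establish accuracy.

I'll choose before touching the test batches, then report spread and failures separately within and across seeds. I should also train a Chebyshev-edge version, which would need no conversion.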